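A cereal analyst would naturally assume that two bottles of enzyme with the same labelled activity are interchangeable. Yet changing amylase lots can double the apparent amount of digestion-resistant starch in wholemeal while kit controls barely move. Something in the flour possibly hinders certain lots.

A cancer researcher may place similar trust in kit-purified DNA. Even without a therapeutic gene, it can slow mouse tumours, probably through an immune-stimulating contaminant, since detergent extraction largely removes the effect. Both results depend on a property that the specification doesn't cover.

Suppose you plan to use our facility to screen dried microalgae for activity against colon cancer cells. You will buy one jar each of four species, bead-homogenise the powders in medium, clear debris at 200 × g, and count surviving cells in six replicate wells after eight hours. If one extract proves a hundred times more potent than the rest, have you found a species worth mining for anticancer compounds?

With one jar per species, anything peculiar to a batch will look like a property of the organism, however closely the wells agree. Your jar is the analyst's enzyme lot, and residue from cultivation may, like the DNA's contaminant, supply the very effect you hope to see. You could spend months pursuing a false hit.

A second jar would help, but it might carry similar residue, so we recommend a clean-up first. Much of the killing by dried microalgae can come from washable material, enough to explain a hundredfold gap. Before disruption, give every powder two gentle washes at 10% w/v in isotonic medium. Restore the volume, homogenise at 4°C, and titrate beside unwashed extract. Keep the washes and test them at matching powder-equivalent doses. Growth salts are suspected, but soluble algal compounds could also be responsible, so if the activity moves into the washes, establish its origin before crediting the species.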